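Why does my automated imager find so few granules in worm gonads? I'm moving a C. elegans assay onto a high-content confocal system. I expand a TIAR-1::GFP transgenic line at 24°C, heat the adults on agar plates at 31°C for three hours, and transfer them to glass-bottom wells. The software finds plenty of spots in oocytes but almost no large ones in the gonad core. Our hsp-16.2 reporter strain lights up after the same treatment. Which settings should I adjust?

Most people would lower the detection threshold or turn up the heat, but first change the temperature at which you expand the worms. Animals raised at 24°C rarely build large core granules, so your software may be reporting correctly. Their oocytes and hsp-16.2 response still react to heat, which is why everything else looks fine.

I would set up the next run this way.

1. Check that your marker stays visible at 20°C. Germline transgenes are often grown warm to limit silencing, so you may need endogenously tagged TIAR-1 or CGH-1 staining.
2. Keep every group fed at 20°C from hatching, and log the real incubator temperature. This is the step that matters most. Moving warm-grown adults down overnight is not a proven substitute.
3. About two days after plating L1s, select mid-L4 animals and give them another 18–20 hours at 20°C.
4. Submerge sealed, seeded plates at 31°C for three hours, holding matched controls at 20°C.
5. Load and scan immediately. The granules fade away over about four hours, so stagger the heating if your scan is slow.
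6. Set the software's size limits using pilot images of heated and unheated worms raised at 20°C. Mask out perinuclear P granules, analyze oocytes separately, and label each core as having large, small or no granules.

You should see large core granules in the great majority of heated worms and almost none of the controls. If only oocytes respond again, inspect the raw images, the incubator log and the genotype before raising the dose. If you must grow them warm, expect fewer than a tenth to be positive and include wells of worms raised at 20°C.

This advice rests on one lab's work with one heat regimen, and it may not extend to other stresses or tissues. Scanning worms from both rearing temperatures with identical settings will show whether it explains your case.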